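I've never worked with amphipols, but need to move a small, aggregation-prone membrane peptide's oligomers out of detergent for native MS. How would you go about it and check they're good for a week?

I'd start with A8-35, the best characterised amphipol, adding it before removing any detergent. Try a small pilot first, because releasing peptide from amphipol takes substantial activation that can also break up oligomers.

1. Prepare the oligomers in their usual detergent and record a reference SEC trace and, if possible, a native spectrum. Let them form fully first, since monomer may still grow into fibrils in amphipol. Dissolve A8-35 at 50 to 100 mg/mL in water.
2. Try peptide to amphipol mass ratios of 1:2, 1:5 and 1:10, incubating for 30 minutes. Keep the pH at 7.5 to 8 and omit calcium and magnesium, since acid and divalent cations aggregate the polymer.
3. Add washed Bio-Beads SM-2 at about 20 mg wet beads per mg detergent and rotate gently at 4 °C for three hours or overnight. Measure recovery, as small hydrophobic peptides can stick to them. A sample without amphipol should lose most of its soluble peptide.
4. Remove the beads, spin, and run SEC in 100 to 200 mM ammonium acetate, adjusted to pH 8 with ammonia. Keep the lowest ratio giving good recovery and a symmetrical peak. If SEC causes clumping, dialyse instead, since some free amphipol helps keep particles dispersed.
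5. Nanospray at roughly 5 to 20 µM oligomer, raising activation stepwise and using the lowest setting that resolves peaks. Monomers and smaller oligomers appearing only at high energy may be dissociation products.

For stability, keep separate aliquots in low-binding tubes at 4 °C and test on days 0, 1, 3 and 7. Check pH, soluble peptide after spinning, SEC profile and the oligomer distribution at identical MS settings. I'd accept about 90% recovery, no growing void peak and a distribution within your day 0 repeatability. Amphipol contributes much of the particle's size, so SEC alone cannot establish stoichiometry.

Don't rely on low ThT fluorescence to exclude fibrils. Non-ionic amphipol can leave Aβ42 fibrils barely fluorescent, possibly by coating them and blocking the dye. That may not hold for your peptide or A8-35, so check an unspun day 7 aliquot by negative-stain EM. Image amphipol alone too, since empty particles can resemble oligomers.

If you need acidic conditions, use a non-ionic amphipol. If the oligomers won't release intact, try an easily stripped detergent such as C8E4 or LDAO at twice its CMC.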